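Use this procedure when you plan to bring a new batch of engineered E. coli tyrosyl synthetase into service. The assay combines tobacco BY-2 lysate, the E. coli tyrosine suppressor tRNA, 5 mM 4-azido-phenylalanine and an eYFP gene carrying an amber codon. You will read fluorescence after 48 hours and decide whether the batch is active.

BY-2 lysate reads through the amber codon with this tRNA and analogue even when no synthetase is added. Leaving out the analogue removes that background too, so a dark no-analogue well cannot qualify a batch.

1. Prepare complete reactions (C) with 1–5 µM purified enzyme, and matched reactions with its storage buffer instead (H). This pair matters most, because only the enzyme differs.
2. Include no-analogue wells to confirm analogue dependence, and amber-free eYFP (R) to set the scale.
3. Subtract a template-free blank from every reading to remove the mixture's own fluorescence.
4. Inspect H. If it sits at blank level, there is no background to miscredit, and the ordinary analogue comparison is adequate.
5. Otherwise, calculate (C − H)/R across independent repeats, since only a reproducible gain demonstrates activity.
6. If C matches H, titrate the enzyme from zero, because a tie does not prove it inactive. When both approach R, leaving little room for improvement, try less analogue or tRNA first.
7. Release the batch once C consistently exceeds H.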